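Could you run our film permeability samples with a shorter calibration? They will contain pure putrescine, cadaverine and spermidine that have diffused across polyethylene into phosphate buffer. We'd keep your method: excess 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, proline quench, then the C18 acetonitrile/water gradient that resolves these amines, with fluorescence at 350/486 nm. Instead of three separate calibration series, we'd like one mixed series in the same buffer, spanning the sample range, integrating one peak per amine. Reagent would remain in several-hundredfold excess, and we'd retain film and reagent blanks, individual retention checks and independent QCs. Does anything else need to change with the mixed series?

Putrescine and cadaverine each carry two reactive amino groups, and spermidine carries three. An equimolar mixture therefore presents seven groups where a single standard presented two or three. With reagent still in several-hundredfold excess, labelling consumes around a percent of it or less, so the amines have almost nothing to compete over.

Does hydrolysis change that? Sulfonyl chloride is lost to water at pH 9.6 and 60 °C, but its fractional rate of loss depends on conditions shared by the single and mixed standards. Each amine sees essentially the same reagent concentration over the same 15 minutes. The extra acid released by labelling is small beside that from hydrolysis, and using the same phosphate buffer gives standards and samples the same pH shift.

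Is one peak per amine still reasonable? Partial labelling could produce several derivatives, particularly from spermidine, but mixing should not alter their proportions when reagent is not limiting. Emission at 486 nm also favours molecules bearing at least two pyrenes, which form an intramolecular excimer. Singly labelled proline and hydrolysed reagent emit mainly at shorter wavelengths, and their amounts barely change.

Could one derivative affect another's fluorescence? Excimer formation between separate molecules generally needs concentrations approaching millimolar, far above those usual in analytical fluorescence peaks. The gradient also separates the three before detection. Putrescine and cadaverine differ by only one methylene group, but the method already resolves them, and the individual retention checks establish which is which.

What if very little crosses the polyethylene, or one amine crosses much faster? That affects the range required, and your series spans the samples. With pure amines, the main additional background would come from the film or reagent, both covered by blanks. Independent QCs would expose an error in preparing the mixed stock.

Yes, we can run the samples against one mixed series, fitting a separate curve to each amine's peak. It cuts the calibration injections by two thirds, and nothing else needs to change.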